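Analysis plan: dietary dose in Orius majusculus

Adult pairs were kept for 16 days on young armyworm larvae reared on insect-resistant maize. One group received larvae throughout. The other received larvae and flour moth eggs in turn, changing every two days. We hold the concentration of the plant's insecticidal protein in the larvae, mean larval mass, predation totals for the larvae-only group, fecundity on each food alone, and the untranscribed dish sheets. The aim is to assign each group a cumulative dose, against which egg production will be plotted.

Dose in the alternating group will be based on its own consumption. Halving the larvae-only figure could overstate it about threefold. Bugs confined to poor prey are persistently hungry, whereas bugs coming off two days of eggs can largely wait out the gap, apparently on reserves, even with nothing but larvae in the dish.

1. We will compare fecundity on each food alone. If larvae support only a small fraction of the egg production that moth eggs do, we expect strongly reduced feeding on them.

2. We will calculate B, the larvae eaten per pair per two days under exclusive feeding. Provisional consumption per larval period under alternation is r × B, with r = 0.3.

3. Provisional relative intake is r × f, where f is the fraction of time larvae were available. Here, 0.3 × 0.5 gives 15% of exclusive intake.

4. We will transcribe the surviving larvae at every change, allow for predator deaths, and correct for losses in predator-free dishes. Corrected consumption per larval period, divided by B, will replace the provisional r, which rests on one predator and food combination.

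5. If the sheets are inadequate, we will run a pilot over several cycles, offering equal larval numbers across treatments and starting half the alternating pairs on each food. It will include predator-free dishes, each food alone, no prey, and eggs alternating with no prey. If that last group performs as well as the group alternating eggs with larvae, the larvae add little nutrition.

6. Cumulative dose per pair will be total larvae eaten × larval mass × protein concentration. This is an upper estimate where larvae are only partly drained, and comparing groups assumes equally complete feeding.

Exclusive feeding remains the worst case. A milder effect under alternation will be checked against consumption before any suggestion of tolerance.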